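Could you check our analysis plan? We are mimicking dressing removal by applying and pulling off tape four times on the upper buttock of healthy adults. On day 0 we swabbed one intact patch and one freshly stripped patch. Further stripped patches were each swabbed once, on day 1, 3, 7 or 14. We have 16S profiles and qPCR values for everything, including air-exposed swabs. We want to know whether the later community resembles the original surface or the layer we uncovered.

Most people would compare each follow-up with the two day 0 swabs, and here that is right.

A freshly stripped patch becomes a poor reference when the tape has removed the layers that hold bacteria. On the upper buttock, bacterial DNA becomes undetectable by about 15 strips, so such a wound needs a separate deep baseline at about 10. You used only four, which should leave you well within populated skin.

1. Confirm that both baselines exceed your air blanks by qPCR. Depth findings are mixed between labs, and this checks them for your tape.
2. Calculate weighted UniFrac distances from each follow-up to that volunteer's intact and freshly stripped samples. Stay within volunteers, because people differ more than depths do.
3. Plot both distances against day. The smaller distance shows which baseline the community resembles more at that visit.

Each patch was swabbed once, so earlier sampling has not disturbed your follow-ups. Go ahead with the samples you have, and describe the second reference as the community beneath four strips.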